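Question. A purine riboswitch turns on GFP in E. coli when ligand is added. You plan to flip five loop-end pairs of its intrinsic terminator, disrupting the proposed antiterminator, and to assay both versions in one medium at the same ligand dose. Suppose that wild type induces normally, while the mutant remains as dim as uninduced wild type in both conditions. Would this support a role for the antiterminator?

Model answer. Ligand toxicity might suppress fluorescence, but normal wild-type induction at the same dose argues against it.

The design does alter a component common to two functions, which risks crediting one with the loss of the other. Indeed, four loop-end flips can weaken a terminator even though it remains complementary, and this hairpin may be somewhat weakened.

To mislead us, however, that damage must be able to produce the result. A weaker terminator lets more polymerases reach GFP, raising expression. It could make a bright mutant uninterpretable, but cannot explain a mutant that fails to brighten.

The usual inference therefore stands, without further constructs to exclude leakiness. Compare background-corrected fluorescence across replicates, and report that disrupting the proposed pairing prevents induction, as the antiterminator model predicts.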